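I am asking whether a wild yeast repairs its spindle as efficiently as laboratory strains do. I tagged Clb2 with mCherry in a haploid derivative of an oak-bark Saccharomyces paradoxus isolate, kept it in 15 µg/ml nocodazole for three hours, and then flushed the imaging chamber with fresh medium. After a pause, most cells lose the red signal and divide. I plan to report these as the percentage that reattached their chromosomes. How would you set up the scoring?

You need a second reporter, because losing Clb2 establishes only that APC/C turned on. After such a washout in S. cerevisiae, more than half of the cells that clear Clb2 may start with the checkpoint still signalling. Reattachment is slow, and the arrest probably weakens as the unattached kinetochores dwindle. These slipping cells can also pause and divide. The frequency in your species needs measuring, so label your present results "APC/C activation, attachment unknown" and note that slippage may predominate.

1. Add Mad2-GFP and record both colours from G1 through arrest and washout. For Mad2, take roughly eleven planes at 0.3 µm spacing.
2. Find where Clb2 begins a lasting fall, using the smoothed, background-subtracted mean of mother plus bud.
3. Give separate counts for cells that stay arrested and those that lose under half their signal within 90 minutes.
4. Deconvolve the green stacks, make maximum projections, and run a Laplacian-of-Gaussian filter. The highest value in each cell is its localization index.
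5. Multiply the largest G1 index by 1.1 to get your threshold.
6. Read the index in the frame where Clb2 starts falling. This is the decisive measurement: a cell above threshold slipped, and a cell below it satisfied the checkpoint. Slippers tend to go earlier, but timing cannot substitute for this reading.
7. Repeat the classification with slightly higher and lower thresholds to see whether the conclusion holds.

Report the satisfied fraction, and treat your laboratory strain identically. Because Mad2 is only a proxy for attachment, also follow a fluorescently marked chromosome. If it missegregates at frequency p, then 1 − (1 − p)^16 estimates the share of cells with any error, assuming all 16 chromosomes behave alike and independently. A value near your slippage fraction supports the scoring, without proving that every slipper made an error.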